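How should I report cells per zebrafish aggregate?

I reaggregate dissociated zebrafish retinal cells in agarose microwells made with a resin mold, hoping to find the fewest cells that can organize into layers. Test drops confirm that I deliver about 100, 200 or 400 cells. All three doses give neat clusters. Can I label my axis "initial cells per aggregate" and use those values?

Only if the walls are clear. Agarose is non-adhesive, but pulling out a mold can leave rough patches that physically catch cells, and polishing or coating may not help. A tenth to half might be caught, with most still there days later, which would inflate your minimum.

Evidence for that range is slim, and fish cells may differ. At a fixed starting time, focus through the full depth of several wells per dose and casting. Plot cells delivered minus cells outside the cluster. Otherwise, write "cells seeded" and state that incorporation was unmeasured.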